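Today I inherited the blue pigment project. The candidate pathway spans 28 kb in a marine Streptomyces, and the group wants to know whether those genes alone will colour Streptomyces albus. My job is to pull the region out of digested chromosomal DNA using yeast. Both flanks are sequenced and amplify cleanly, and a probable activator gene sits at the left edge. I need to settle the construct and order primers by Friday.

Most people would start with two 50 bp hooks tucked between the ADH1 promoter and URA3. That is cheap and sometimes works, but it can yield no clones, probably because so little homology recombines poorly. I cannot lengthen them much, since that gap tolerates roughly 130 bp. Dropping URA3 to make room would leave me picking mostly reclosed plasmid.

However, nothing restricts length outside the cassette. I'll amplify about 1 kb from each boundary, inside the genomic fragment, and assemble one arm before the promoter and the other after URA3, oriented as in the chromosome. The left boundary must preserve the activator's entire promoter. Between pADH1 and URA3 I'll leave just a short linker with a unique site, and open the vector there.

On 1 mg/ml 5-FOA, with selection for the backbone, reclosure is lethal, while capture removes the cassette and lets the cell grow. Support for this design is still limited, so even a handful of colonies gets PCR at both ends and the centre. If empties dominate, I'll test whether uncut vector confers 5-FOA sensitivity.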